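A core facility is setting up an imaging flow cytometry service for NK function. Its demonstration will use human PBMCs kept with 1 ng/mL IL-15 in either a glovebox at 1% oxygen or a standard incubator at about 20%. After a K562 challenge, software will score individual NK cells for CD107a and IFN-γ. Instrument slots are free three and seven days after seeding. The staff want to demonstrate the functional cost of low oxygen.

**Which slot and preparation should they choose?**

They should image whole PBMCs on day 3, when both markers are expected to be suppressed. Enriching NK cells before culture would speed acquisition but largely erase the difference. After five hours of challenge at the assigned oxygen, they should calculate each donor's stimulated minus unstimulated percentage, divide the glovebox value by the incubator value, and report all three numbers.

**Why wouldn't longer exposure give a clearer demonstration?**

The reference culture changes too, whichever instrument reads it. By day 7, CD107a is similar and IFN-γ is higher in hypoxia. The likely reason for the reversal is that normoxic cells lose cytokine output as they divide, while hypoxic cells scarcely divide. Adding a tracking dye at seeding lets staff see whether the gap narrows within one generation.

**Would equal degranulation on day 7 mean equal killing?**

No. Killing remains impaired, accompanied by reduced granzyme B, so that slot should measure target death. These expectations rest on limited evidence, and staff should try both days in their glovebox first.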